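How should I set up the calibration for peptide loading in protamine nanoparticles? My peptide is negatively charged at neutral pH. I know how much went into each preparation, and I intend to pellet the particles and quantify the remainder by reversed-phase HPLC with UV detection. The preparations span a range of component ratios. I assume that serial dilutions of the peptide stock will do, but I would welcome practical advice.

Add 75 µg/mL protamine to both your standards and your supernatants, after the particles have been removed. Use 10 µL of a 1.5 mg/mL stock per 190 µL, even where some protamine is already present.

Plain dilutions can leave part of an acidic peptide in the system, to emerge with the following sample. Protamine suppresses this, whereas extra organic solvent may not. Since only your supernatants would otherwise contain it, free peptide could read too high and loading too low.

Prepare at least four levels in independent duplicates and plot area against pre-addition concentration. Percentage loading is then 100 × (1 − supernatant concentration / applied concentration).

This advice comes from qualitative observations on one peptide and setup. To verify it, compare protamine-only blanks run after your most concentrated standard, with and without the addition. Peptide should be negligible after the spiked one, and further protamine, up to your highest expected total, should not enlarge the standard's peak. Otherwise, increase the spike. You also need clear solutions, resolved peaks and good recovery from a real supernatant.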